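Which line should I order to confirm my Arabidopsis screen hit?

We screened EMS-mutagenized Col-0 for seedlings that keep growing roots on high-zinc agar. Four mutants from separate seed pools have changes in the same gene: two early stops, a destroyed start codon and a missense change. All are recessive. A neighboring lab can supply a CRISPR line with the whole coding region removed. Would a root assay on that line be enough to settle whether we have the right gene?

It could mislead you. Early stops and lost start codons do not guarantee complete loss of function, and neither does recessiveness. Such alleles may leave a product with residual or altered activity. Removing the gene could therefore make roots more sensitive to zinc even though your mutations make them tolerant, and you would abandon the right gene.

Put your effort into recreating the exact changes at the native locus in unmutagenized Col-0, using base or prime editing where feasible. Include the missense change and at least one apparent null. Grow homozygous edited seedlings beside the parent, the original mutants and the deletion line, on both your screening agar and normal agar. Another metal or a zinc-responsive reporter will not do, because the deletion could match your mutants there and still differ in the screen itself.

An edit that matches its original mutant is sufficient, whatever the deletion does. Check independently that tolerance follows the mutation in a backcross F2. Deletions often do mimic such alleles, and the frequency of reversals is unknown, so let this comparison decide for your gene.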